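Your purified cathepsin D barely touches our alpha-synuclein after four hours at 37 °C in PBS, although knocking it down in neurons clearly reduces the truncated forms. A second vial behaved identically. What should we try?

Try an acidic buffer first. Cathepsin D is a lysosomal aspartic protease with very little activity at pH 7.4, which would explain why both vials failed in PBS.

Use 50 to 100 mM sodium acetate with 50 mM NaCl, comparing pH 4.0, 4.5 and 5.0. Start with 10 µM synuclein and 100 nM enzyme at 37 °C, sampling at 0, 15, 60 and 240 minutes and overnight. Exchange the substrate out of PBS if it contributes much volume. Include controls without enzyme and with 10 µM pepstatin A, and avoid shaking, since synuclein aggregates faster in acid. Read the digest by Coomassie, because truncation can remove antibody epitopes.

If cleavage remains poor, test the enzyme on a fluorogenic cathepsin D substrate or haemoglobin. Failure there suggests inactive enzyme or the proenzyme, which needs about 30 minutes of preactivation at pH 3.5 and 37 °C.

If the enzyme is active, use fresh monomer, since fibrils resist digestion, and add anionic liposomes, which promote synuclein cleavage by cathepsin D. Should the neuronal fragments still not appear, try lysosomal extract with pepstatin A or E-64, as the knockdown could be acting indirectly through cathepsins B or L.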